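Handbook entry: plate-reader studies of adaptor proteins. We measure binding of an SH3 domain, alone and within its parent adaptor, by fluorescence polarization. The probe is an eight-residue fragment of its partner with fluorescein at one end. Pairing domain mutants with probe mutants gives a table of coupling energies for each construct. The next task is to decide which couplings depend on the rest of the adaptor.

1. Before crediting any coupling to adjacent domains, repeat its cycle in both constructs with a natively extended probe. Coupling belongs to the whole complex, so strong distal values can vanish on extension.
2. Do this even if affinities match or two probe positions agree, since neither tests whether coupling depends on length.
3. For each probe, subtract isolated from full-length couplings, propagating errors. Persistent differences support a neighbor effect, while those that disappear are probe-specific.
4. Before blaming fluorescein, measure both lengths unlabeled by competition, because extension also moves the dye.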